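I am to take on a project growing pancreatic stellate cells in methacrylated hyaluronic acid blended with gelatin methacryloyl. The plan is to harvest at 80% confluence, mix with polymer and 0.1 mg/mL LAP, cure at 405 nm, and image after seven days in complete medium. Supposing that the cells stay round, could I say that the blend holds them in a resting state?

Before I ever observe these cells, they will have sat through a polymerisation. Living things register such treatment, and its aftermath can look like their normal condition. I remember that cells separated for RNA sequencing make stress transcripts even on ice, and those get credited to the original tissue.

I could similarly credit the blend with something done by the cure, and count casualties as resting cells. In plain gelatin methacryloyl, LAP with 405 nm light can kill stellate cells at doses most people consider harmless, probably through radicals. My blend uses the same initiator, so I suspect the same trouble, though I must check. Shape alone won't support the claim.

I'll make matched gels from untreated cells and from cells given 5 mM N-acetylcysteine for two hours before harvest, washing three times with PBS to preserve gelation. If curing is responsible, pretreatment should improve day 7 survival and may restore branching. I'll use live/dead staining on both, and consider quiescence only for round cells that prove to be alive.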